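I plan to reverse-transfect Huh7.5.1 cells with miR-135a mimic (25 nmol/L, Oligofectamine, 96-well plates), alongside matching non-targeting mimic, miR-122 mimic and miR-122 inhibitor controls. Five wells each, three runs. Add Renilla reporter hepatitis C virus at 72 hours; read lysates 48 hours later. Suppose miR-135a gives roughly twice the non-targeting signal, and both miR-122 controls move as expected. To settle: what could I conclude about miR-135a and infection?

Renilla signal reflects both infection per cell and the number of cells, so it is worth asking whether five days with the oligonucleotides could change viability enough to matter. Toxicity from miR-135a would tend to lower the signal. To create a doubling, the non-targeting mimic would have to cost you about half the cells, or miR-135a would have to double their number. Neither is likely with matched mimics at 25 nmol/L, the same mild reagent and cultures that are probably confluent before harvest. The miR-122 controls don't measure viability, but their opposite responses show that transfection works and that the assay detects changes in both directions.

A direct effect on the reporter is also unlikely to explain the result, since a chance miRNA site in the Renilla sequence would usually reduce expression.

You could reasonably conclude that raising miR-135a promotes hepatitis C virus infection in Huh7.5.1 cells, by about twofold as measured by this reporter. Because the mimic is present before inoculation and the readout comes at 48 hours, the result doesn't distinguish entry, translation, replication and early spread. It also leaves open whether the target is viral or cellular, and whether endogenous miR-135a plays the same role.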